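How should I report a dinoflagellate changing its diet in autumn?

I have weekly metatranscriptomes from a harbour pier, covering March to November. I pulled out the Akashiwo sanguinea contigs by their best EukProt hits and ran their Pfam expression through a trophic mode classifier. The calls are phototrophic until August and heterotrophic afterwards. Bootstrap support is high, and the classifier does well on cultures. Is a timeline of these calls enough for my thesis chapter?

Not yet. First see whether the switch survives binning against a second database. Your bin contains only what resembles the EukProt reference, and the classifier reads anything missed as unexpressed. That can create or erase a seasonal pattern. Every bootstrap inherits the same omissions, and accuracy on cultures never tests binning.

Take PhyloDB, confirm that it covers your species, and add a transcriptome if necessary. If both databases use the same source transcriptome, agreement means less. Search with identical settings, rebuild the profiles using the model's features, set absent features to zero, and apply the scaler fitted during training. Drop bins that fail your model's completeness rule, for example by having 800 or fewer expressed Pfams.

Plot monthly majority calls in two rows, one per database, marking insufficient data separately from disagreement. Underneath, plot each bin's summed transcripts per million for photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy.

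If both rows switch and the pathways fit, report a predicted shift, pending feeding measurements. If only one switches, call it unresolved and compare the contigs and features each bin recovered.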